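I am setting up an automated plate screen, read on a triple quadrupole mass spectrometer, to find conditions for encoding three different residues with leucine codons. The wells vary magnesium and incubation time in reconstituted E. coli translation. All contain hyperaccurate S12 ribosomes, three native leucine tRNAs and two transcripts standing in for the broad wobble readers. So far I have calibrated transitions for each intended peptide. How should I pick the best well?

Make tRNA composition the first factor in your screen, with a fully transcribed leucine set as the default. At present, every well pits two relatively weak transcripts against three strong native molecules, which can capture their codons. The S12 mutation filters out third-position G:A pairing, written anticodon first, but lets C:A through. Even your best well could thus make a mixture, particularly at A-ending codons.

Monitoring only intended peptides would hide this, so add transitions for every rival product. Give each tRNA a distinct leucine isotopologue, verify equal charged abundance, and dispense about 5 µM of each with one codon reporter per well. Leave out leucine and its synthetase, and start with 30 minutes at 37 °C. Correct the areas for natural isotope overlap, then divide each by their sum.

Rank conditions by the intended reader's share at the worst codon you need, and retest the winner with the three actual residues. Evidence on mixed sets is thin, so keep a row of your present mixture for comparison.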